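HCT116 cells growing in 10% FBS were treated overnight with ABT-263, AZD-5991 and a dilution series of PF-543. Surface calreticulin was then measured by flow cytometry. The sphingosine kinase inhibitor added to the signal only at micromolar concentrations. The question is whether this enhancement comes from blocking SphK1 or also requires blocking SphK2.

Start from the kinases' product, sphingosine-1-phosphate (S1P):

Available S1P ≈ SphK1 output + SphK2 output + serum supply.

Nanomolar PF-543 removes only the first term. The third may keep calreticulin low despite complete SphK1 inhibition, so a micromolar requirement cannot establish SphK2 involvement.

Remove that term by rinsing and titrating in 5% delipidated FBS, with ordinary FBS alongside. Using submaximal mimetics, divide the signal with PF-543 by that with mimetics alone in each medium. Enhancement at 100 nM supports SphK1 inhibition being sufficient there. Masking remains unproven, so check whether restoring S1P suppresses the enhancement.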